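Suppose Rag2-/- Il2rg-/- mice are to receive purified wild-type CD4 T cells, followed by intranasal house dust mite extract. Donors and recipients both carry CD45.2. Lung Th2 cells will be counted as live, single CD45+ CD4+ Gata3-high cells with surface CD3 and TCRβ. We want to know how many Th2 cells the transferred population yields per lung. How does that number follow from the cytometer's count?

A cytometer records every cell that satisfies a gate, whatever its source. Therefore:

Gated cells = donor cells in the gate + host cells in the gate.

The count measures donor output whenever the last term is negligible. For a Lineage- CD127+ Gata3-high gate, that can fail, since the lungs of some Rag2-/- Il2rg-/- mice contain a few such cells without any transfer. Laboratories get different results there, so anyone counting innate lymphoid cells should measure the term in untransplanted, equally conditioned hosts.

Here, however, the gate requires surface TCRβ and CD3. Displaying a T cell receptor requires rearranged receptor genes, and rearrangement requires RAG2. The host has none, so it makes no T cells and its term is zero. Neither the shared CD45 allele nor the use of Gata3 changes that.

Only the ordinary scaling remains:

Donor Th2 cells per lung = (Th2 events ÷ live single-cell events) × live cells recovered from the lung.

Apply this formula to each recipient and assign the whole result to the transferred cells.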